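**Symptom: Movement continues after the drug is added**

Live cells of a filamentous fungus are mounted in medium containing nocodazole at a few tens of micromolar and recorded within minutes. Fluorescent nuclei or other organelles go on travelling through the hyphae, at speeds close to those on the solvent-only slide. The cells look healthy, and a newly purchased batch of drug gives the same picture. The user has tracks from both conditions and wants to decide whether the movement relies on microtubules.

**Likely cause**

The concentration may be too low to act in the time allowed. About 50 µM serves for budding yeast, but prompt, nearly complete depolymerization in Podospora anserina calls for about 350 µM, with bundles persisting at 175 µM. Until such bundles are excluded as tracks, ongoing movement settles nothing.

**Remedy**

1. Replace dilute stocks with one at 33 mM (10 mg/mL) in DMSO, warmed gently if it is slow to dissolve. Calculate the solvent percentage as 100 times the working concentration over the stock concentration. Reaching 350 µM from 10 mM would mean 3.5% DMSO.
2. Make the highest dose, 350 µM, with 10.5 µL of stock per mL of finished medium. Put the equivalent 1.1% DMSO on control slides. Mix just before mounting and check that no crystals have formed.
3. **Establish the dose by looking at microtubules.** Treat a tubulin reporter strain with a near-twofold series spanning 30 to 350 µM, and select the lowest concentration that eliminates bundles before filming would start. Reproduce the actual mount, delay and cell type. Vegetative hyphae, for instance, may mislead if the experiment concerns trichogynes, whose bundles are thicker.
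4. Record cargo and tubulin in one cell wherever possible. For Podospora fertilization, add histone-mCherry spermatia to tubulin-GFP females about four hours before mounting.
5. Assess each movie from beginning to end, as nuclei normally pause at septa. Report the migrating fraction, leading-edge speed and maximum nuclear length.
6. If movement now stops, address toxicity by testing recovery after washout. Check whether untreated cargo follows bundles, and examine actin in a separate treatment, such as 25 µM latrunculin B for Podospora trichogynes.

**Limits**

The high dose has a narrow evidence base involving tagged tubulin, and reports from different groups conflict. Confirm it locally with step 3. Other species, longer exposures and growth assays may require far less and need their own titrations.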